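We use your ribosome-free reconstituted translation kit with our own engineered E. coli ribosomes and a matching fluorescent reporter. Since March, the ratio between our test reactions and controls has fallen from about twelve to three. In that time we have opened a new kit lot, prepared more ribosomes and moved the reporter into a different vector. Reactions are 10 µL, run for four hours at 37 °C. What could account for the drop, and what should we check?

The new vector and the new ribosome prep are the strongest suspects, with the kit lot third. Start with your raw fluorescence values at the same gain, to see whether the controls rose or the test reactions fell. I am assuming an orthogonal reporter and controls containing wild-type or no ribosomes.

1. The vector could do either. New sequence around the RBS can create a site for wild-type ribosomes or fold over the intended one. Sequence the plasmid and restore the original leader and spacing. Miniprep RNase or salt also lowers output, so repurify by phenol extraction and ethanol precipitation.
2. The new ribosomes may be less active or contain more host ribosomes. Check rRNA integrity on a gel and the engineered fraction by primer extension, then titrate from about 0.5 to 2 µM. If the prep is poor, start again from a fresh transformant, since burdensome rRNA plasmids can mutate.
3. The kit lot may differ in trace ribosome content or magnesium optimum. Run it with a standard RBS reporter, both without ribosomes and with wild-type ones. Clear expression without ribosomes points to contamination of the kit or another shared reagent. If output is low, try an extra 1 to 4 mM magnesium acetate, allowing for what your ribosome buffer contributes.

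The quickest way to separate these is one plate containing all eight old and new combinations of kit, ribosomes and vector, each with its control, in duplicate. If old material is scarce, start with the two vectors, using equal molar amounts. Include wells without DNA and subtract them before calculating ratios.

Seal the plate and read every five to ten minutes. If test reactions plateau while background keeps climbing, the early slope will separate them better than a four-hour endpoint.

Orthogonal RBS leak varies between labs, so if the controls rose, compare each vector with the standard RBS reporter on wild-type ribosomes. If leak persists with the original leader, one option is to replace both the standard strong Shine-Dalgarno sequence and the 16S anti-Shine-Dalgarno with their complements, which wild-type ribosomes should largely ignore. Supply purified S1, which that pair needs, and recheck the leak.

If the difference follows the kit, or remains unexplained, send us both lot numbers, the raw traces and your control composition, and keep an unopened aliquot for comparison.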